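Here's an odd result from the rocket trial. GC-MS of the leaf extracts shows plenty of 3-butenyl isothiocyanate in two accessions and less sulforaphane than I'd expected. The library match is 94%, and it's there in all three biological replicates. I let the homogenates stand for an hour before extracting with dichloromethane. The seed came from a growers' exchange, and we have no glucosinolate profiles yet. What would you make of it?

Most likely, your sulforaphane is breaking down in the hot inlet. 3-Butenyl isothiocyanate is its main thermal product, so a good match in every replicate doesn't show that it was in the leaves.

I'd consider these causes in order:

1. For inlet breakdown, inject a sulforaphane standard under your current conditions, then rerun it and a suspect extract at 225 °C with a 20:1 split and a fresh, deactivated, wool-free liner. For dilute extracts, try splitless at about 180 °C, or cool on-column. If butenyl falls relative to sulforaphane, keep the gentler method.

2. Sulforaphane can also decompose in the column, which the sharp butenyl peak won't reveal. Trace m/z 113 for a broad hump just before sulforaphane. If it's there, hold the oven at 150 °C until sulforaphane elutes, then ramp up.

3. Those two accessions could contain gluconapin, the natural precursor, especially if the others show plenty of sulforaphane without butenyl. Suspect this if the sharp peak survives cool injection. Exchange seed can be mislabelled or mixed with mustards, so grow a few plants to flowering to check.

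4. Hydrolysis may also be yielding sulforaphane nitrile, which would explain low sulforaphane but not the butenyl. If the nitrile is prominent, homogenize in pH 7 buffer and compare 15, 30 and 60 minutes.

To settle it, freeze-dry snap-frozen leaves, extract in 70% methanol at 75 °C for ten minutes to inactivate myrosinase, and check glucoraphanin and gluconapin by LC-MS. If GC losses persist, measure sulforaphane by LC too. Meanwhile, keep the extracts at −20 °C or below, and hold off reporting a distinct chemotype.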